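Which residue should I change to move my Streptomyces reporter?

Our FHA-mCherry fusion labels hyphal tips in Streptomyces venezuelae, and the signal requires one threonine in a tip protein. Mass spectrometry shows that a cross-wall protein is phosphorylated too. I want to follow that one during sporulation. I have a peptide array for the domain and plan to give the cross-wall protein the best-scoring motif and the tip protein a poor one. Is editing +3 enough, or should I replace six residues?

Even six may leave the tips labeled and the cross-walls dark. Arrays miss contacts elsewhere on a protein, and the tip protein may also supply most of the accessible phosphothreonine.

Model the domain against both complete phosphoproteins and look for a contact unique to the tip protein. Mutate it on the substrate, the reporter, and both, then measure recruitment while checking phosphorylation, reporter abundance and aggregation. Also try domains with different peptide preferences. If they all label tips, suspect availability. Evidence for these explanations is limited, so test both in your organism.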